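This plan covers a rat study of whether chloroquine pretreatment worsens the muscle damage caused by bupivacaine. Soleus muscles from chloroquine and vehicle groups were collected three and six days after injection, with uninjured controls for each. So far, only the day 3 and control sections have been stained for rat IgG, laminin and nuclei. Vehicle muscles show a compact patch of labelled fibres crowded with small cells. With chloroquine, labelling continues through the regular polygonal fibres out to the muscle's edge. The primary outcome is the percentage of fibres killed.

The labelled outer fibres in the chloroquine group have kept their normal shape. IgG entry establishes only that a membrane became permeable, so counting these fibres as dead could greatly inflate the outcome in one group alone.

Each group's uninjured controls will define its IgG threshold and normal fibre size. Using whole sections and adjacent H&E, a blinded reader will score positive fibres as leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Positive fibres that are surrounded or invaded by cells, and typically small or irregular, will be scored as necrotic. Each class will be reported per rat as 100 × class count / all fibres, with regenerating and ambiguous fibres listed separately.

The outer region will then be examined at day 6. Full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin will support survival. Small, centrally nucleated fibres expressing embryonic myosin will indicate death and replacement.

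Evidence for such survival is limited to one autophagy-attenuated mouse line, so our conclusion in rats will depend on this check.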